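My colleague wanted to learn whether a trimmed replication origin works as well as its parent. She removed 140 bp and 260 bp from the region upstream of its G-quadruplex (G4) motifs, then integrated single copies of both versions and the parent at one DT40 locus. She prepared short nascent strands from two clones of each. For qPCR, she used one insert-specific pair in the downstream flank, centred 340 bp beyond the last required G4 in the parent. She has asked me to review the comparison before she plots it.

Her single primer pair is appropriate. A shared amplicon becomes misleading when an edit adds or removes DNA between it and the G4 motifs. It then samples a different point on the nascent strand peak, and a shortened origin can look stronger merely because the amplicon is closer. Her deletions are upstream of the motifs, whereas her amplicon is downstream. The distance is therefore 340 bp in all three constructs, and she can proceed as usual.

1. She should confirm from her clone sequences that the motifs and primer sites are intact, as in any routine check of an edited line.

2. She should run the pair on a dilution series of genomic DNA from each line, and use that standard curve to convert nascent strand cycle thresholds into quantities. This controls for amplification efficiency.

3. She should quantify a strong endogenous origin in every preparation, using its own standard curve. Dividing the insert quantity by this reference controls for differences in strand recovery.

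4. She should make sure that the ratio is expressed per copy, since her insert is present once and the reference may be present more often. Standards from the same line already include that difference when quantities are expressed as genome equivalents, so she should not correct twice.

5. She should measure a site about 5 kb away in the same preparations. This shows how much signal is background and whether each origin rises clearly above it.

6. She should plot both clones of each construct separately beside the parent, so that variation between clones is visible.

A difference that appears in both clones and exceeds that variation can be read in the ordinary way, as a change in initiation signal caused by the trimming. Similar values would suggest that the removed DNA is dispensable at this locus. She has no need to redesign her primers.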